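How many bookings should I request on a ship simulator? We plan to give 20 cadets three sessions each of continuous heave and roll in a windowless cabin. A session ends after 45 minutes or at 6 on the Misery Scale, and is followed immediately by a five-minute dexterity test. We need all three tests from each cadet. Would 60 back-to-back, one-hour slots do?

Best answer: Your arithmetic assumes that halting at a moderate score leaves everybody in a moderate state. But a symptom ladder tells you only which rung comes next, and people needn't climb at a steady pace. If some cadets shoot from mild nausea at 6 to vomiting at 10, you lose their dexterity test, the next slot goes to cleaning, and they may not return. Sixty bookings would then be too few.

Such jumps do occur with sustained fore-and-aft oscillation, where reaching 6 leaves no leeway you can count on. As a loose estimate, one in four people tested repeatedly will retch or vomit in the next half minute. Since the mechanism is unknown, I can only suspect the same of heave and roll.

Pilot the rule before fixing the calendar. Have cadets speak up at every change, observe them after the cabin stops, and count cases both by cadet and by session. Until you have your own rate, borrow 6–25% per session as a provisional range. That means about 4 to 15 spoiled sessions out of 60. At the upper end you need about 80 slots, since repeats can fail too, plus cleaning gaps, reserve cadets and consent that mentions vomiting. If vomiting is unacceptable, pilot a stop at the first 5 or higher instead, as its benefit is unproven.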